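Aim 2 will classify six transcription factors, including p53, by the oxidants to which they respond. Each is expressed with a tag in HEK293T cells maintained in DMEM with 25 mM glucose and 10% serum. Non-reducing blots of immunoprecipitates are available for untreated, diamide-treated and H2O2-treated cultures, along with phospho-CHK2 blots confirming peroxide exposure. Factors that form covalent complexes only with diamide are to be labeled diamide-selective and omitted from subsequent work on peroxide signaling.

All the existing blots come from cells grown in 25 mM glucose. Under that condition p53 can appear diamide-selective, although the two oxidants give similar amounts of complex after low-glucose culture. CHK2 phosphorylation does not exclude this false negative.

Classification will therefore await a repeat in cells both grown and treated at 5.6 mM glucose, with parallel 25 mM cultures. Exposure in PBS will not substitute, because it leaves the signal hidden. A pilot will compare overnight and multiday adaptation. Both arms will include untreated and 200 µM diamide controls, early sampling, and thiol blocking before and during lysis.

A response is defined as discrete, reducible, high-mass bands exceeding those in the untreated control from the same medium. Factors responding to H2O2 in either medium will advance. Those responding only to diamide in both will be tested with glucose oxidase and auranofin before exclusion.

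Because support for the glucose effect is confined to limited blots of overexpressed p53, it will be assessed separately for each factor. Every classification will state the glucose concentration.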